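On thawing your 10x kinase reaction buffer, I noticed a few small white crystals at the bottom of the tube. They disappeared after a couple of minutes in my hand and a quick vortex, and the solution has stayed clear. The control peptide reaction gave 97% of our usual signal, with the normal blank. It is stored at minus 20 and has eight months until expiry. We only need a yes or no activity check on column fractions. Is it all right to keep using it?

Yes, it is fine to keep using it. A few crystals are common when a concentrated buffer is thawed, because salts and other components become more concentrated as the water freezes and are less soluble in the cold. Once they have dissolved and the tube is mixed, the composition is back to what it was. Your control confirms this, since 97% of the usual signal with a normal blank is within ordinary assay variation and more than good enough for finding active fractions.

The one habit that matters is to thaw the tube completely, vortex it and check that it is clear before taking any out. Pipetting while crystals or ice remain changes the concentration of both the portion you take and the stock you leave behind. Hand warmth is enough, or a few minutes in a room temperature water bath. If crystals return while the 10x stock sits on ice, warm it again and make up your 1x mix before chilling it.

Carry on storing it at minus 20. If you will be opening it often over the next eight months, divide the fully dissolved stock into aliquots sized for one column run, which saves thawing time and spares any DTT or ATP from repeated cycles.

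For the fractions, run your usual control peptide reaction and blank with each set. It also helps to keep a little of the column load as a positive control, and to keep each fraction to about a tenth of the reaction volume if you elute with high salt, which can suppress kinase activity.

You would only need a new tube if material stopped redissolving or the control began to fall outside its normal range. Neither has happened, so go ahead with your assays.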